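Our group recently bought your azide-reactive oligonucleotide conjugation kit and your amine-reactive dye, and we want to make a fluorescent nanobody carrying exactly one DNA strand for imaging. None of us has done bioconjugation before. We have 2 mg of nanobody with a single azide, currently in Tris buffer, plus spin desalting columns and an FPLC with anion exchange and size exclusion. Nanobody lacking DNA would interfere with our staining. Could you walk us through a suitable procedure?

I'd attach the dye first, add the DNA second, and then use anion exchange to remove nanobody lacking DNA. The single azide limits you to one strand, provided each oligo carries one reactive group. I'm assuming the kit uses copper-free DBCO chemistry and the dye is an NHS ester, so check both labels. Try about 200 µg first.

Exchange the nanobody into PBS using two successive spin columns, because Tris competes for the dye. Keep sodium azide out of all buffers, since it consumes DBCO. With protein at 1 to 2 mg/mL, add a tenth volume of 1 M sodium bicarbonate, pH 8.3, then a threefold molar excess of dye freshly dissolved in dry DMSO. For a 15 kDa nanobody, 200 µg is about 13 nmol, so use 40 nmol of dye. Leave for an hour at room temperature in the dark, then desalt into PBS. Measure labeling by absorbance now, before DNA obscures the 280 nm reading, aiming for about one dye per nanobody.

Add 1.5 to 2 equivalents of DBCO oligo, prepared as the kit directs, keeping the nanobody near 50 µM. Incubate overnight at room temperature. On SDS-PAGE, the conjugate appears as a slower fluorescent band. If conversion is poor, concentrate the mixture and add fresh oligo.

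Load onto anion exchange in 20 mM Tris, pH 8, with 150 mM NaCl (Tris is fine now), wash, and run to 1 M NaCl over 20 to 30 column volumes. Free nanobody should flow through or elute early, typically followed by conjugate and then free DNA. Monitor 260 nm and the dye wavelength, and pool only fractions without free nanobody on a fluorescence gel scan. Use size exclusion if free DNA remains, or simply desalt into PBS.

Test staining on positive and negative samples before scaling up, and reduce the dye excess if binding suffers or background is high. Freeze small aliquots at −80 °C, protected from light.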